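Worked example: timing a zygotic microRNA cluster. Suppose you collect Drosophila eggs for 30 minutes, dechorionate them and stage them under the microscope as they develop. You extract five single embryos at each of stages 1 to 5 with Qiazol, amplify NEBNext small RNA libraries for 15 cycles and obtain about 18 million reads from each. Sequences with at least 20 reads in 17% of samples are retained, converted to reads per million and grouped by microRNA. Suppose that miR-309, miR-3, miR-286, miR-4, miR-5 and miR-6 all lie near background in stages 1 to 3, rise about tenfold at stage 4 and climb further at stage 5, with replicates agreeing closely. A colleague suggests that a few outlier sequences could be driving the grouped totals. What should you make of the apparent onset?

Your colleague is right that a grouped total can be dominated by one sequence, but that is normal for a microRNA, which usually has one or two main forms. To create a false onset, aberrant sequences would have to rise in six separate groups, at the same stage, across replicate embryos. These microRNAs are cut from one primary transcript, so switching on that transcript explains their agreement far more simply.

After processing, the molecules pass through extraction, adapter ligation and PCR, each of which recovers some sequences better than others. Those preferences should be much the same at every stage, so they distort comparisons between microRNAs far more than the time course of any one. Your filter requires presence in about five of 25 embryos, so sequences appearing in the ten embryos at stages 4 and 5 pass comfortably.

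The last step is division by total reads. Maternal RNA is being cleared, so a constant microRNA could gain share. However, the rest of the small RNA pool would have to shrink by about 90% between stages 3 and 4 to give a tenfold rise. That is implausible over so short an interval, and it would lift stable maternal microRNAs along with the cluster.

I would accept this as real zygotic onset of the mir-309 cluster, with mature products first clearly accumulating at stage 4, the syncytial blastoderm, and increasing through cellularisation. That fits its established role in clearing maternal messages. Transcription may begin somewhat earlier, because processing and accumulation take time. Plotting the main mature sequence of each microRNA separately, beside a few stable maternal ones, should answer your colleague using the data you already have.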